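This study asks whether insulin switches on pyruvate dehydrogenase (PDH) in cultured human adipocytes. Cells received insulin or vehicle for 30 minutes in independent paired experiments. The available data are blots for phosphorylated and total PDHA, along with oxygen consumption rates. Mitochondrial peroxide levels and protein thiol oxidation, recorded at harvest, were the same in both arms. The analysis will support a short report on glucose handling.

Phosphorylation can mislead when oxidants rise, because oxidation of three DLAT cysteines can inhibit even dephosphorylated PDH. Evidence for that varies by laboratory, so any future oxidant arm should check it by direct assay. Here, peroxide and thiol oxidation are unchanged, and the standard interpretation applies.

We will divide phosphorylated by total PDHA, compare log ratios within pairs, and report the fold change with its confidence interval. A decrease will be described as consistent with PDH activation. Respiration will provide supporting context, and no oxidation experiments will be added.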